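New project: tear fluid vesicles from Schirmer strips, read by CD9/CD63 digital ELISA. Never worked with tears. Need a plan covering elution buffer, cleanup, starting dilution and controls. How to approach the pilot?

I'd elute in PBS, clean up by centrifugation alone, and work out the dilution on pooled eluate from about five volunteers.

1. Collect for five minutes without anesthetic, wearing gloves. Record wetted length as a proxy for volume, note any eye drops, and freeze strips at −80°C.
2. Elute each strip in 300 µL filtered PBS for 30 to 60 minutes at 4°C with gentle shaking. Compare with PBS plus 0.1% BSA and 0.05% Tween-20, which may reduce sticking. Avoid Triton and RIPA.
3. Recover trapped liquid by spinning the strip in a punctured tube nested inside a low-binding tube.
4. Clear cells and fibers at 2,000 g for 10 minutes.
5. Run eluate at 1:4, 1:16, 1:64 and 1:256 in duplicate. Choose a dilution where corrected results agree within about 20%.
6. Include an eluted blank strip, isotype capture beads and eluate treated with 1% Triton X-100, which should lose most of its signal.
7. Spike reference vesicles onto a blank strip and into tear eluate to separate paper losses from matrix interference.

If strip recovery is poor, add a second elution or try capillary collection. If dilutions aren't parallel, add size exclusion. Report results per millimeter wetted, and save aliquots of the pool as your plate control.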